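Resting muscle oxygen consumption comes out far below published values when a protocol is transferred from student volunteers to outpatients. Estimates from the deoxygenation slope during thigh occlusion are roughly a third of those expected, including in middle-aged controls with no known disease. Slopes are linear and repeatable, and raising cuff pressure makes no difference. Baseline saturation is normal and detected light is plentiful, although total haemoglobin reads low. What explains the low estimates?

The likeliest cause is thicker subcutaneous fat in your outpatients. Fat has little haemoglobin and consumes little oxygen, so it dilutes the muscle signal, giving shallow slopes, low total haemoglobin and plentiful light despite normal saturation.

1. Measure thickness under the probe by ultrasound and plot consumption against it, including some students. If both groups follow one curve, fat explains it.
2. Use a 40 to 50 mm separation if possible, since sensing depth is roughly half the spacing. Matching saturations across 15 to 30 mm spacings don't exclude fat, which can dilute them all similarly. Higher total haemoglobin at the longer spacings is a better clue.
3. Apply a thickness correction suited to your probe, or compare thickness-matched groups.

If lean outpatients also read low, check pathlength and spacing settings. Beyond about 15 mm of overlying tissue, move to the forearm or medial gastrocnemius. Post-exercise recovery kinetics are less sensitive to fat, but measure oxidative capacity instead.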